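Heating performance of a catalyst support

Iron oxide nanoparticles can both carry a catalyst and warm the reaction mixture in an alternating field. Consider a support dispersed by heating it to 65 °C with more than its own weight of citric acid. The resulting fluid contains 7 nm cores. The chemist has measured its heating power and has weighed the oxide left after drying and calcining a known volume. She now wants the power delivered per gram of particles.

Ordinarily one divides power by the calcined mass, but that residue includes iron etched into complexes and ultrasmall fragments. These often represent half the iron and produce negligible heat.

Instead, record the frozen fluid's moment up to 5 T and remove the diamagnetic background. Extrapolating the linear high-field region to zero field gives m₀. The aliquot's magnetic oxide mass is m₀/σ, where σ is about 50 A·m²/kg for these cores. Scale this mass to the heated volume and divide power by it. Calcination supplies the cross-check, since the two masses should nearly agree without citrate.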